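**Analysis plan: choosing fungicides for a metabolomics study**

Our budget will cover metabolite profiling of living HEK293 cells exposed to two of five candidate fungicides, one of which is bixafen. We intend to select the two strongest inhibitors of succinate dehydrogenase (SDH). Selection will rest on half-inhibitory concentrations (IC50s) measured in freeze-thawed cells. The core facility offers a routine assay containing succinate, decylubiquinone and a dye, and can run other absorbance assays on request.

**Rationale.** Simply taking the two lowest routine IC50s could commit the budget on the basis of a reagent choice. Bixafen's inhibition of SDH assays in freeze-thawed HEK293 cells changes when decylubiquinone is supplied. We cannot assume that the other four respond equally, or at all, so each will be checked before selection.

**Readout.** We will request succinate:cytochrome c reductase, which uses SDH, endogenous quinone and complex III. Reactions will contain 25 mM phosphate at pH 7.6, 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone, with similar uninhibited SDH activity throughout. After adding 40 µM oxidized cytochrome c, we will take slopes at 550 nm and subtract blanks containing 20 mM malonate.

**Primary check.** Each candidate will be tested near its IC50 in replicate, with zero and 80 µM decylubiquinone. Percent inhibition will be 100 × (solvent rate − inhibitor rate)/solvent rate, using corrected rates from the same quinone condition. If no candidate shifts, added quinone is acceptable in this assay. If any shifts, all five will be ranked without it.

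**Curves.** Titrations will extend to 500 µM where solubility allows, with DMSO constant and under 25 µl/ml. Fitted IC50s will be reported as values for the whole pathway.

**Target assignment.** We will repeat the curves with 20 mM glycerol-3-phosphate in place of succinate and antimycin in place of malonate. An unaffected bypass assigns the effect to SDH. An inhibited bypass implicates complex III or glycerol-3-phosphate dehydrogenase and will trigger a decylubiquinol:cytochrome c reductase assay at one stated quinol concentration. Because these controls can disagree about fivefold either way, both IC50s must far exceed the succinate value for SDH to count as the main target. Otherwise, we will record a possible complex III contribution.

**Selection.** Which quinone condition better represents living cells is unresolved, so exposure doses will be set separately in culture. We will advance the two most potent candidates under the common, stated condition, giving preference to those whose main target is SDH.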